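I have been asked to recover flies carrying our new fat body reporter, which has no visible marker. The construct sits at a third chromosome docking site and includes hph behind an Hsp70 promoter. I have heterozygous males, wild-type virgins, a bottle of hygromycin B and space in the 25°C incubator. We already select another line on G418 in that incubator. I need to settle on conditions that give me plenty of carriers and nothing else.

Copying our G418 routine is tempting, but basal Hsp70 expression that suffices for G418 can leave hph carriers unprotected. They could die with their siblings, and lowering the dose would invite escapers. I should plan to induce the gene.

I will put three pairs in each drug vial on day 0. On days 1, 3, 5 and 7, the vials will spend 30 minutes three-quarters submerged in a 37°C bath, returning to 25°C each time. Then I will remove the parents and count adults through day 21.

The evidence for hph comes from one cassette at one site, so I need my own calibration first. I will run the cross and wild type alone over a dose series including vehicle, with and without heat, at four vials per condition. Relative survival is adults on drug divided by adults on vehicle under the same heat treatment. I want the lowest dose that kills every non-carrier while leaving the cross near 50%, with all survivors confirmed as carriers by PCR.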